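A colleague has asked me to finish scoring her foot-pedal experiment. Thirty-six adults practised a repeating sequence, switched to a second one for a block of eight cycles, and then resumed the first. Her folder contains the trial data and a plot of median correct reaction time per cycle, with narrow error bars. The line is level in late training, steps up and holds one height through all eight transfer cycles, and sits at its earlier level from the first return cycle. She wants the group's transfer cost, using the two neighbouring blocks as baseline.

I'll use the whole-block contrast, just as she proposes. For each participant, I'll take the median correct reaction time in the transfer block and subtract the average of the medians from the blocks on either side. Then I'll report the group mean and a confidence interval.

I would hesitate if responses had sped up as the second sequence repeated, or had stayed slow for a while once the first came back. In that case, pooling would blend the initial disruption with adaptation and compare it against an inflated baseline, making the cost too small.

Her plot shows neither pattern. The last transfer cycle is as slow as the first, the return is immediate, and the error bars are tight enough that a substantial trend would be visible. Every transfer cycle is therefore estimating the same slowing. Restricting myself to the opening cycles would throw away most of the trials and give a noisier estimate of the same quantity. I'll send her the single cost, with the plot beside it.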